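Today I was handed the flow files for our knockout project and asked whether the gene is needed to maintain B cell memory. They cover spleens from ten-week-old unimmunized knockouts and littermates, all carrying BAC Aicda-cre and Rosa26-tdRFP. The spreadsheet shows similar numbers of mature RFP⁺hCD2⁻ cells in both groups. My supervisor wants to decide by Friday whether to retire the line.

Equal totals could hide a real memory defect. Aicda activity during development marks cells that remain naive, and gating out transitional cells leaves their marked descendants.

For each animal, I'll calculate b/f, the labeled fraction in T2 over that in mature non-germinal-center cells. If it approaches one, development could explain most of my count, assuming constant labeling and equal survival. Findings differ elsewhere, so I need our own values.

I'll then compare genotypes using labeled CD38⁺GL7⁻hCD2⁻ cells that have also switched isotype, restaining if necessary. My report will say that unswitched memory went uncounted.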